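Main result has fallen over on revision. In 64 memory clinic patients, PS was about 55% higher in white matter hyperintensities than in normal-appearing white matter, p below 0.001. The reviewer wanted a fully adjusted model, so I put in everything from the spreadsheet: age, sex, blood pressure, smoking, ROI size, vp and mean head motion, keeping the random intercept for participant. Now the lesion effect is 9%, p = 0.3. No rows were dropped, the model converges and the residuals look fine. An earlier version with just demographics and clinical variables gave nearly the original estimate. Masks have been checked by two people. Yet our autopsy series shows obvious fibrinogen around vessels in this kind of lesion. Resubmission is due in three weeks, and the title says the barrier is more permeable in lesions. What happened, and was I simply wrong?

Probably not. I suspect overadjustment, since only ROI size and vp differ between tissues within a patient.

1. ROI size is likeliest. Lesion masks are usually much smaller, so size can stand in for tissue type and absorb its effect. Drop it, and test size-matched normal-appearing ROIs instead.
2. vp is fitted alongside PS, so their errors correlate. It isn't vessel surface either: lesions can have fewer, wider vessels holding more plasma per unit surface, so adjusting can hide a real permeability increase. Lesion vp can be higher or lower, so check yours. Report it as a separate outcome, and give the lesion effect with and without it.

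Add each separately to your clinical model, watching the lesion estimate, standard error and variance inflation. Make the clinical model primary, explain why, and show the reviewer every version.

If size matching also removes the effect, check partial volume with eroded masks and soften the claim. Either way, I'd put "leakage" in the title, since PS combines permeability and surface area.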